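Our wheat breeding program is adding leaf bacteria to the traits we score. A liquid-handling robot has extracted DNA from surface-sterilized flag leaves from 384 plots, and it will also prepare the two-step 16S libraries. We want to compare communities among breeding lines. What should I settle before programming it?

Settle how much wheat you will be sequencing, since standard primers mainly recover its organelles. Pilot a few extracts with chloroplast-avoiding 799F/1193R (V5–V7), size-select away the longer mitochondrial product, and classify the reads. Labs report anything from almost none to over 90% host across tissues, so measure yours.

If plenty remains, have the robot add wheat-matched, 3′ C3-spacer blocking oligos to the first PCR, directed at the detected organelles' rRNA genes. In wheat leaves, blocking mitochondria alone can suffice. Before scaling up, compare blocked and unblocked libraries for enrichment and missing taxa.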